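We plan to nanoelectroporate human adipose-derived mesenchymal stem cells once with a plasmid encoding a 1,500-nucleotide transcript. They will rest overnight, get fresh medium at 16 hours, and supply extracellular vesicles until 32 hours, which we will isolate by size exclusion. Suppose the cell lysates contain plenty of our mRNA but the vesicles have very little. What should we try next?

Poor plasmid delivery is the usual suspect, but abundant mRNA in the lysates would clear it. I would look instead at the long unobserved stretch between a single stimulus and your collection. Cells recover from a disturbance, so whatever it provokes may be largely over before anyone looks. In pooled screens for factors that differentiate stem cells, strong factors act within a day, but their cells are then outgrown, and a late harvest loses the best hits.

Your stimulus is the pulse, and everything released in the next 16 hours leaves with the spent medium. You could decide that the transcript packages badly after throwing away your best vesicles.

In these cells, vesicle mRNA peaks at about 8 hours, together with cellular mRNA and ahead of particle release at about 12. It then drops quickly while expression and secretion are still high, probably because the cells are recovering from poration. So before changing the construct, collect and replace the medium every 4 hours from the pulse to 32 hours, including untreated and buffer-porated controls. For each fraction, count particles and measure transcript copies in DNase-treated RNA against a synthetic mRNA standard. Pool from time zero until further fractions bring many particles but few copies. Start with 0–16 hours, and test stopping at 8–12 if copies per vesicle matter more than yield.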